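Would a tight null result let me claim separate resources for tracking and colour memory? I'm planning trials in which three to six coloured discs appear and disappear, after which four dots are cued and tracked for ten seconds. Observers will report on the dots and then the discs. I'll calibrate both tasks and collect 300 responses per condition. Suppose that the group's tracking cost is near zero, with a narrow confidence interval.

Best answer: Your interval describes how precisely you measured a cost under one schedule, and that schedule has the first task waiting out the second. Given such an arrangement, people may steer whatever shortage exists towards one task. More trials then just give a sharper estimate of how well they shielded the other.

With discs and dots, it is generally the discs that lose, probably because observers concentrate on tracking. So you could say that tracking held up in your procedure, but the same null could arise with a shared resource. Look at memory accuracy too, and at individuals, since a group mean can cover opposing patterns.

The claim needs a different trial, as placing tracking inside the memory delay can erase its visible cost even with calibration and with the dots reported first. Cue the dots during the same 1.2 seconds in which the colours are shown. Let the discs remain as white placeholders while the dots move. Then probe both sets in one display, and only at that point ask for a single, randomly selected judgement. Compare each task with its own baseline on matching displays, and confirm that those baselines stay near 75% before interpreting any null.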